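Clumps of protein and DNA stay in the loading well of a gel. An additive that prevents clumping therefore sends more free DNA down the lane, just as one that loosens specific binding would. Reading it all as loosened binding overstates that effect. In general, a quantity that responds to several processes cannot be assigned wholly to one.

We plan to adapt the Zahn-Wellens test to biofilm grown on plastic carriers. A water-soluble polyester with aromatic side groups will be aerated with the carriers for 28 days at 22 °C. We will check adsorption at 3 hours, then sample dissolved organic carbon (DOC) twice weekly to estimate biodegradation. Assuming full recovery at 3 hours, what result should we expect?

This plan assigns all missing carbon to metabolism, although attachment to a surface lowers DOC equally well. The DOC decline is our free DNA band, and capture by biofilm, plastic or glass is its unacknowledged second source. Expect any such capture to inflate the estimate, even if the curve looks smooth and biological.

Full early recovery clears only the intact polymer. With suspended sludge, a soluble polyester can pass that check and still show far more removal than biodegradation, probably because its breakdown products sorb. For carriers this is a suspicion, and the size of any error is unknown.

Clumped DNA can often be seen in the well, but sorbed carbon is hidden among the biomass, so we need an independent readout. Put the carriers in sealed bottles with CO₂ traps, alongside carrier-only blanks and a reference. Aim for 100–500 mg biomass solids/L and 2.5–4 mg solids per mg test carbon. Measure oxygen uptake and DOC together. A gap of 10–20 percentage points is normal, because some carbon builds cells. A much wider one, with uptake below 60% of theoretical demand, would suggest removal without mineralization.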